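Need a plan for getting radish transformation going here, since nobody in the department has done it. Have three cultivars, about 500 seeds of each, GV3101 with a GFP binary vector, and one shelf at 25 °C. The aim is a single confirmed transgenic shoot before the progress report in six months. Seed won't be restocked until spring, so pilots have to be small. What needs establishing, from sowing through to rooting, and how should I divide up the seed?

Establish regeneration first, because radish is recalcitrant and cultivar matters most. Six months is feasible but tight. Per cultivar, allow 60 seeds for regeneration, then spend another 90 of the winner on pilots, 270 on transformation and 80 as a reserve.

1. In week 1, sterilise with 70% ethanol for one minute and 1% hypochlorite for 15 minutes, rinse well, and sow on half strength MS under 16 hour days. Try ten seeds each first, and check your vector's plant selection marker.
2. In weeks 2 to 6, compare petiolate cotyledons and hypocotyl segments from four to five day old seedlings. Use MS with 3% sucrose, BA at 2 or 5 mg/L, NAA at 0.1 mg/L and silver nitrate at 5 mg/L. Exclude the apical bud, which gives misleading shoots. Look for at least 20 to 30% regeneration.
3. In weeks 6 to 10, run a kill curve (kanamycin at 0, 10, 25 and 50 mg/L for nptII) and an infection pilot. Preculture for two days, dip for ten minutes at OD 0.3 with 100 µM acetosyringone, and co-cultivate for two days in darkness. Check GFP at the cut edges and that infected explants still regenerate. Split them between 0.1, 0.2 and 0.5 mg/L NAA at the same BA, since infection can cut regeneration and raise the auxin requirement in Chinese cabbage, and radish may be similar. Practise rooting spare shoots.
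4. In weeks 10 to 14, transform three batches of 90 seeds. Rest explants for five days on Timentin at 300 mg/L, then add the lowest selection dose that blocked shoots. Subculture fortnightly, and expect around 1% success or less.
5. By week 24, confirm GFP shoots by PCR, with a vir gene control for lingering Agrobacterium. Root on half strength MS with 0.5 mg/L IBA, though an unrooted shoot meets your aim.

Seal plates with micropore tape to limit ethylene. If nothing regenerates by week 6, try TDZ at 0.5 to 1 mg/L or cotyledonary nodes, accepting more chimeras. If only infected explants struggle, try germinating some reserve seed on 50 µM tenoxicam to dampen defences, leaving it out of later media. It can help Chinese cabbage but is unproven in radish, so include a solvent control. Floral dip has worked in radish, but needs growing space and often vernalisation, so it is a longer term fallback.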